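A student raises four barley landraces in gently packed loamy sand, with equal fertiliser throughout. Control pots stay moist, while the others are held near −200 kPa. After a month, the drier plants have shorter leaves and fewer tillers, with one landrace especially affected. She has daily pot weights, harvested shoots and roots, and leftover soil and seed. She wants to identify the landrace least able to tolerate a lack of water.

Question 1. Why can she not simply choose the most stunted landrace?

Drying makes soil harder as well as making water less available. Loose loamy sand can rise from around 0.3 to 1 MPa in penetrometer resistance by −200 kPa. In wheat, 0.75 MPa restricts leaves and tillers despite abundant water and nitrate, probably through root signals. Her ranking could chiefly reflect sensitivity to impeded roots.

Question 2. What can she learn from the material she already has?

She should repack the soil to the same density and measure matric potential and resistance across water contents, using a 2 mm, 30° cone. Her pot weights then reveal both stresses each day, including earlier exposure in larger plants.

She should also compare root diameters, which is fair because nitrate, itself a cause of thickening, was supplied equally. Impedance thickens roots, whereas water stress alone usually leaves them unchanged or thinner.

Finally, she should fit T = a + bS + cR, where T is final daily transpiration, S is shoot dry mass and R is root length density, and then add watering treatment. If size explains most of the variation and treatment adds little, water supply was probably secondary. This is only suggestive, since treatment also changes size.

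Question 3. How can she test hardness directly, and what may she conclude?

She should stand sand columns in nutrient solution, with the water table 30 cm below the surface, and grow each landrace under either 17 kg on a 14 cm disc or a foam dummy. These give about 0.75 and 0.2 MPa. Because biomass can differ tenfold between pots and columns, she should compare stressed-to-control ratios and rankings, especially for leaf length. Agreement supports impedance. The reasoning rests on indirect evidence from young wheat, so barley needs this test. Without it, she can claim only sensitivity to moderate soil drying.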